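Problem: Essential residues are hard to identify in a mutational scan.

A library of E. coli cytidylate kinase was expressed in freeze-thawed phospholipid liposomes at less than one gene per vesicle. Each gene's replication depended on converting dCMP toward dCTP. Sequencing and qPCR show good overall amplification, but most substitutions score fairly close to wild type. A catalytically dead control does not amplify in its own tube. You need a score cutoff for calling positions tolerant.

The telling detail is that the dead control never had productive neighbors, whereas every library member did. Nucleotides can pass between these liposomes despite their charge, so a ruined kinase may score as tolerated on borrowed product. Dilute DNA loading cannot stop this.

**Check:** Before setting a cutoff, make wild-type and dead-control liposomes separately. After the final thaw, incubate them individually and as a 1:1 blend, with external DNase. Obtain each template's amplification by specific qPCR as E^(Ct_start − Ct_end), with E the per-cycle factor. If blending raises the dead control's value, cross-feeding is compressing your scores.

**Remedy:** Try DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, since cholesterol lowers permeability. Repeat the check in replicate on both membranes, as support for this recipe comes from just one enzyme. Rerun the scan in whichever best separates the controls while yielding enough DNA.

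**Interpretation:** Expect some sharing to remain. Set the cutoff against wild type and known dead variants within the same pool, and only then classify positions.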